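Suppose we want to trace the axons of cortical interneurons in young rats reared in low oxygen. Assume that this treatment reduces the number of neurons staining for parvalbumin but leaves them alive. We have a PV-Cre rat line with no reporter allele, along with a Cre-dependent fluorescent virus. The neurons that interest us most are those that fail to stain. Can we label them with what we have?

Many of you will say that no parvalbumin means no Cre. But consider newborn mice exposed to valproate or poly(I:C) in the womb. Their prefrontal cortex has extra neurons that lack detectable parvalbumin yet contain Cre, perhaps because the enzyme lingers after transcription stops. A Cre-dependent virus can reach those neurons.

Our rats may or may not behave that way, so we look at the enzyme directly. Take about three hypoxic and three control rats at the age you would inject. Stain for Cre protein with parvalbumin protein, and on separate sections with parvalbumin transcript. You are looking for an unchanged number of Cre-positive cells, with a larger fraction lacking the marker after hypoxia.

If Cre has dropped too, try injecting earlier or bring in a permanent lineage label. If it has held, confirm labeling in a pilot, using Cre-negative rats to measure leak. Then inject the cohort and trace the labeled neurons, including those without parvalbumin, crediting hypoxia only with their excess over controls.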